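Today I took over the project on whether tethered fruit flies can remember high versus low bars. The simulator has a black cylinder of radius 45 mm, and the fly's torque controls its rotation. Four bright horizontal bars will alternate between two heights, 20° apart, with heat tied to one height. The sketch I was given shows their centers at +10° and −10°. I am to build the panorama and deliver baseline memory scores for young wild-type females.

The symmetry looks sensible, but it puts the average elevation at eye level. On black, that can give little memory. Patterns are remembered better somewhat above the eye's equator, and for this task the average should start at +10°. I will keep the separation and move the centers to 0° and +20°. From radius × tan(elevation), those are 0 and 16.4 mm above the eye.

Frontal retinal elevation is roughly pattern elevation minus upward head pitch, so gluing a head just 10° up would undo my change. I will level each one under a scaled eyepiece, holding the clamp as it sits in the rig.

I cannot take good discrimination or heat avoidance as reassurance, because both survive at heights where memory fails. Only the heat-off score, (safe time − punished time)/total time, settles it. The recommended angle comes from one strain in one apparatus, so I will pilot averages from −20° to +30° in 10° steps with separate flies, apply a Kruskal-Wallis test, and confirm my choice in new animals.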